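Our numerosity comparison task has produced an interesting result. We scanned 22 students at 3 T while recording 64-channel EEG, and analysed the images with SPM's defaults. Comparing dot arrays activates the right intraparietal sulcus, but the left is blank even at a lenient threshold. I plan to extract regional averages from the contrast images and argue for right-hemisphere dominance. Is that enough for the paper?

Those averages cannot include voxels that SPM discarded, and your left sulcus may never have been tested. EEG hardware can darken cortex below the default cutoff of 80% of global mean intensity. Failing it in one volume from one student removes a voxel from the group analysis.

1. Before anything else, display all 22 individual masks and the group mask over the anatomy. Measure each sulcus's coverage, and compare gaps with dark patches in the mean functional images and with the cable route.
2. If excluded tissue still has signal, multiply each student's normalised, smoothed volumes by G / M, where M is their mean image and G averages everyone's M. Avoid near-zero denominators, then rerun both model levels.
3. Recheck coverage. Dimming common to all students survives rescaling and may need a lower intensity cutoff plus an explicit brain mask.
4. Because rescaling has had little validation, regress activation on regional 1 − M / G. A relationship suggests lingering artefact.
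5. Compare temporal signal-to-noise across sides, since rescaling cannot improve it, then test right against left with matched coverage.

If the left signal is unusable, describe that region as not assessable.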